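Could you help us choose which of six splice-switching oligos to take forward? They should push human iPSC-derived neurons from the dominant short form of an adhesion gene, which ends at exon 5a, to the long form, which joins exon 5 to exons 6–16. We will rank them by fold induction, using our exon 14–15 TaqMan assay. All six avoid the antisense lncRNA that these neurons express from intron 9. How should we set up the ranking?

Change the assay before ranking anything. That lncRNA's promoter may also drive a sense RNA whose unannotated first exon joins exons 10–16. Mouse heart does this at Trdn, though your locus needs its own check by stranded RNA-seq or 5′ RACE. Your probe would count such RNA as long isoform, inflating the baseline and making good oligos look weak.

Put the forward primer in exon 9, before the internal promoter, and the reverse in exon 10. Normalise this spliced product to stable reference genes, then rank by induction over a scrambled oligo.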